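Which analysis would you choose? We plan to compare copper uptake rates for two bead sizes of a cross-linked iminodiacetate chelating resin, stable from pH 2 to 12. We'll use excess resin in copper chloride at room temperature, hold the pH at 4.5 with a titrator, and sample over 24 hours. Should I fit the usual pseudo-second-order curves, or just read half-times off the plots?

Precipitation caused by drifting pH is the common objection, but your titrator prevents the drift.

The equation assumes that uptake only increases, which can fail when a solid changes in the liquid and lets go of its load. The framework ZIF-8 can lose a fifth or more of its early copper uptake, probably because it binds weakly and collapses. Laboratories disagree about that, so check it if you ever use that material.

Your resin, though, chelates copper strongly and will be well inside its stable range, so its sites persist and simply fill. Fit the curves, which makes use of all your points. Report the rate constant and equilibrium uptake, with uncertainties, for each bead size.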